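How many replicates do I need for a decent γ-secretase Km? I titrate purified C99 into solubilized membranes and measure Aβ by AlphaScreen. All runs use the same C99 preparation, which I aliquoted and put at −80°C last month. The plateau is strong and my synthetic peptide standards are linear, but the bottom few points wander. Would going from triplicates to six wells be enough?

Spend that effort on purifying new C99, and start the reactions as soon as it is eluted, neutralized and quantified. Frozen C99, particularly after more than a week, can remain very active at saturation while producing scatter, lags or steps at the low concentrations that determine Km. Extra wells cannot average away a bias.

The suspected cause is Aβ aggregation, possibly involving C99. Donor and acceptor beads bind separate molecules in one clump, exaggerating the signal most when product is scarce. Synthetic peptide does not reproduce this, so your standards cannot vouch for your samples.

This rests on one laboratory's qualitative observations, so check your own reactions:

1. Serially dilute several, especially those with little substrate.
2. Read them promptly against standards containing the same C99 concentration, ideally below 5 nM, since C99 competes for the N-terminal antibody.
3. Multiply each concentration within the linear range by its dilution factor. The answers should agree within replicate error.

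Fit v = Vmax[S]/(Km + [S]) only to data that pass. If no dilution range passes, repeat with fresh substrate.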